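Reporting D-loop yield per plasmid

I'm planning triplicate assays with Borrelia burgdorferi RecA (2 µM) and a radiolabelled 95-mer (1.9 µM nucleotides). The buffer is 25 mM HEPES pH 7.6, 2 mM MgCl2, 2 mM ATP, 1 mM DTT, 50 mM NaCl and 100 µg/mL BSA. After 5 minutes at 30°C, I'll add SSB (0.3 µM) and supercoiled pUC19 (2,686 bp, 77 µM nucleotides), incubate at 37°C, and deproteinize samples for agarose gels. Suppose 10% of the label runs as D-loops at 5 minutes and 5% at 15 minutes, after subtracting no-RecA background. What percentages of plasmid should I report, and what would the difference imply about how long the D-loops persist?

I need molecule concentrations first. The oligo is 1.9 µM divided by 95, or 20 nM. Each plasmid has 5,372 nucleotides, so 77 µM is 14.3 nM. The fraction of label therefore gets multiplied by about 1.4.

If my reading of the decline proved wrong despite clean controls, I'd look at ATP, since the no-RecA lane can't reveal its depletion. At three nucleotides per monomer, the oligo holds about 0.63 µM RecA. Assuming a fairly generous 30 turnovers per minute, that consumes roughly 0.4 mM over 20 minutes including preincubation, leaving 1.6 mM. Exhaustion would need about five times that rate. Excess RecA binding the plasmid could add some hydrolysis, and ADP could inhibit modestly, but I doubt either explains a halving.

I also wonder whether I'm mistaking net loss for an individual lifetime. Each sample shows the balance of formation and dissociation, so any continuing invasion would hide some turnover.

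I'd report about 14% of plasmid at 5 minutes and 7% at 15 minutes, corresponding to 2 nM and 1 nM D-loops, assuming one oligo per plasmid. The D-loops are transient, with at least half of those present at 5 minutes gone ten minutes later. That gives an apparent half-life of roughly 10 minutes, although individual D-loops may be shorter-lived, and two points cannot establish exponential decay.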